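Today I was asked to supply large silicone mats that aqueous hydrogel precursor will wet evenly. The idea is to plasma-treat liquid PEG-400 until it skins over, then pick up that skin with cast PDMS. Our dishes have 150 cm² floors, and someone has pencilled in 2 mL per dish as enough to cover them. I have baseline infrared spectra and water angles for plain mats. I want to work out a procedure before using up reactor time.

What will hold the skin up when I pour? Its folds measure some 40–100 μm from crest to trough, so they extend only about half that distance downward. Two millilitres here makes a layer about 130 μm deep. The folds would hang well above the floor, and the skin would probably tear and sink, leaving me ordinary silicone. Covering the dish is therefore insufficient. I must get down to 20–30 μm, safely under the rough 50 μm limit.

So little liquid will be hard to spread, which is why I will start with too much. I will make the dish wettable with Ar/O2 plasma, note its empty mass and pour in about 15 g of PEG. Next it goes under vacuum, tipped over so that its opening points down at about 35°. Sixty minutes is my starting guess, and the liquid will degas meanwhile.

The balance decides whether I continue. For m grams left behind, the depth is 10,000 × m/(1.123 × 150) micrometres, which makes my target 0.33–0.51 g. Anything on the walls counts towards that mass, so the floor will hold somewhat less. I will tune the draining time against these weights.

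Because the mats must wet evenly, I will avoid patchy Ar/O2 skins and lay down roughly 200 nm of ethylene plasma polymer, with argon before and after. I want an unbroken matte finish before casting. Mere islands of cloudiness will mean a longer drain next time.

Once a mat is cured, peeled and rinsed, I will check its centre and edges for angles of 0–20° and compare its spectrum with my baseline near 2860 and 3100–3650 cm⁻¹. I will make mats as needed, since wetting fades over months.

Floor contact is only an inference, and the guidance comes from smaller dishes, so I will verify one mat before committing to a batch.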